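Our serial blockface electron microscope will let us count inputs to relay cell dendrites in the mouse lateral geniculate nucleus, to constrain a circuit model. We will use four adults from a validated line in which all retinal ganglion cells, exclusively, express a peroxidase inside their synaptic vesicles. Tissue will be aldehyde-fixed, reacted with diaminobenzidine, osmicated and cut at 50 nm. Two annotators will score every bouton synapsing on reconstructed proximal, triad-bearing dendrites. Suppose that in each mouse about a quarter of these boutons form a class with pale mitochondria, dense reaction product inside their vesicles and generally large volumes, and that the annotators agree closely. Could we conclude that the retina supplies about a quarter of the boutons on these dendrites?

Dense product inside vesicles identifies a bouton as retinal only if nothing else in the geniculate looks the same. Endogenous peroxidase activity can oxidize diaminobenzidine, but it lies mainly in red cells and peroxisomes, and any mitochondrial reaction occupies a different compartment. Native dense-core vesicles are larger and sparser than ordinary synaptic vesicles. Neither would mimic a labelled vesicle cluster. Some nonretinal terminals can be large, but expression is exclusive to ganglion cells, and pale mitochondria are an independent hallmark of retinal terminals. Misidentification is therefore very unlikely.

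Retinal boutons could instead be missed if fixation weakened the enzyme or the reagent penetrated poorly. Agreement between annotators would not exclude this, since both see the same images. However, mitochondrial pallor does not depend on the reaction, so substantial failure would leave a conspicuous population of large boutons with pale mitochondria and clear vesicles. The supposed result has label and morphology coinciding in one class, at a similar frequency in four animals. Patchy staining fits that poorly, and the validated line covers all ganglion cell types.

Size could distort the count, because large boutons appear in more sections and are overrepresented in single images. Serial reconstruction removes that bias by counting each bouton once. Small boutons are also unlikely to slip through, since a terminal half a micrometre across spans about ten sections at 50 nm, and its synaptic contact usually spans several.

Retinal inputs concentrate on proximal dendrites and at triads, and one bouton can contain several release sites. The fraction would therefore differ for whole cells, individual synapses or synaptic drive. The proposed statement, though, concerns boutons on these particular dendrites, which is exactly what is being counted.

Yes, the result would support, with high confidence, the conclusion that the retina supplies about a quarter of the boutons on these proximal, triad-bearing dendrites. The work can go ahead as planned.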